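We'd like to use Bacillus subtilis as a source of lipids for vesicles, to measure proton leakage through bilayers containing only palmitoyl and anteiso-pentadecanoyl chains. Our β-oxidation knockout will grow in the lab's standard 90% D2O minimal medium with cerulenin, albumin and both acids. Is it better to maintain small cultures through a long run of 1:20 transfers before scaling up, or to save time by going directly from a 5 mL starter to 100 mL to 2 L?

The direct route asks a 400-fold expansion to guarantee the purity of your product. Expansion reliably spreads existing molecules among more cells, but it sets no ceiling on a contaminant that those cells may still be able to make. Nor would a dense final culture reassure you, since cells grow perfectly well on their own lipids.

Here the contaminants are native chains. Although your two steps look sufficient, this system needs about five to eight before those chains have cleared and the cells have adapted. The cause is unsettled, with low-level synthesis one candidate. An early extract could contain an unknown share of other branched chains, and you would publish its leak rate as a property of a two-chain bilayer.

Choose the long run, which costs little at small volume. Use 8 mg/L of each acid, 10 g/L fatty-acid-free albumin and freshly prepared cerulenin, titrated from around 50 µg/mL. Transfer at OD600 0.8–1.0, each time seeding an extra tube with the inhibitor but neither acid. If that tube turns cloudy, fix the block before continuing. Put methyl esters from every passage through GC/MS, commit to the 2 L culture only when iso-branched chains and anteiso-17:0 are undetectable, and check the final extract before making vesicles.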